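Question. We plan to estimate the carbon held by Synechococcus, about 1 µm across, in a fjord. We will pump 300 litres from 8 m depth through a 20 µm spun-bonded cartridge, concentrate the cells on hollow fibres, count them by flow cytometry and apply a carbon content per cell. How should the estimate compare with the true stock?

Model answer. The estimate describes the whole water, yet it is made after a cleaning step whose catch nobody examines. Such steps can take target along with waste, and the remainder looks sound while the total falls. Brain imaging has a similar blind spot: once corrupted frames are deleted, average head motion in the surviving frames says nothing of how much data each person lost.

Here the unexamined catch is in the cartridge. Its rating says which large particles are stopped, without promising that small ones pass, and its fibres probably trap cells within their thickness. The fjord will be credited with too little carbon.

For this organism, 20 µm polymer cartridges can leave only about 55–65% recovered, and pleating helps little. A 35 µm pleated polypropylene cartridge gives over 90%, much like a 5 µm track-etched membrane. These figures rest on few products, so start at 35 µm and test it. Pump diluted culture through the complete rig at working flow, in replicate, and divide cells recovered by cells supplied. Accept the cartridge if its recovery is close to the membrane's, then confirm with 300 litres of fjord water.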